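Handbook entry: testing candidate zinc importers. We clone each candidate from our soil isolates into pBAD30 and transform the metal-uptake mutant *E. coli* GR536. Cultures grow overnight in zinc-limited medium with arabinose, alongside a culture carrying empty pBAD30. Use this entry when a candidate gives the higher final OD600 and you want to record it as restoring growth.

1. Validate the empty vector first. GR536 carries prophage ϕ80, and intact pBAD30 promotes lysis. Cloning reduces this, so irrelevant inserts can appear to rescue.
2. Grow plasmid-free and inactive-insert cultures alongside. If only the empty-vector culture struggles, the rescue is probably false.
3. Read OD600 every six minutes and plot it linearly, because regrowth hides dips below about 0.25.
4. Spot diluted supernatants from the stall onto a sensitive lawn, because plaques reveal phage release.
5. Record rescue only if the candidate beats controls that do not collapse, specifically under zinc limitation.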